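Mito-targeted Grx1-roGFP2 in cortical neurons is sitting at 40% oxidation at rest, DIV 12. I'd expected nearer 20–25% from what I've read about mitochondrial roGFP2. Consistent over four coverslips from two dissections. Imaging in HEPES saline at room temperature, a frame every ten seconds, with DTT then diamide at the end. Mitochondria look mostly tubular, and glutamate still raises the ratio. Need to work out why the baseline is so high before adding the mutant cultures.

My first suspects are the calibration and the comparison with published values, since 40% versus 20 to 25% is only about 10 mV and the neurons look healthy and responsive. I'd check these in order.

1. The papers may have used unfused roGFP2. An N-terminal Grx1 can make the midpoint roughly 10 mV more negative, so the fusion reads more oxidized at the same potential, enough to cover your gap. That offset is uncertain in mitochondria, so take your expected baseline from the same construct.
2. The oxidized endpoint may be too low, which inflates the baseline. Leftover DTT consumes diamide, so wash thoroughly, use 0.5 to 1 mM diamide and confirm that a second dose adds nothing. Compare with a coverslip given diamide alone.
3. The calculations may differ. Simple scaling between endpoint 405/488 ratios gives lower percentages than the formula with the 488 nm intensity correction, easily by this much. Recalculate the existing data both ways, with background subtracted, and check what the papers used.
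4. The imaging conditions may be oxidizing. A rise from the first frame that spares unexposed fields points to light, so cut the 405 power and image every 30 to 60 seconds. If all fields drift, suspect the saline. Try 35 to 37°C with glucose and pyruvate, imaging soon after transfer.
5. The cultures may really rest there. Compare a fresh B27 lot, and try TTX to see whether spontaneous activity contributes.

If 40% survives these checks, accept it and add the mutants, since there's room to see a change either way. Run controls from the same dissection alongside them, calibrating every coverslip.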